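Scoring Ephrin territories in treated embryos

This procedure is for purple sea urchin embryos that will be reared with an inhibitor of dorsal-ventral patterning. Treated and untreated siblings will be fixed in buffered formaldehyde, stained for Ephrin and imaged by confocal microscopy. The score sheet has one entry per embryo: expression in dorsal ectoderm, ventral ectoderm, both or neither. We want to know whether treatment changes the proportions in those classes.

Buffered formaldehyde suits this job. Fixative choice matters when you ask where Ephrin lies on a cell. With PEM, a buffer that stabilizes the cytoskeleton, most dorsal staining is on fine basal threads, which routine preparations miss, on the limited evidence available. This score sheet records only the expressing tissue, and that stains correctly with PEM, ordinary formaldehyde or cold methanol.

1. Fix both groups in the usual buffered formaldehyde, handling them alike so that preparation does not become a second variable.
2. Wash in PBS, block and stain the groups in parallel, so that they get the same exposure to antibody.
3. Image both sides of each embryo with the same settings, because every class depends on reading both territories.
4. Score untreated siblings as the reference. They should show dorsal expression and negative ventral ectoderm.
5. Report the proportions by tissue. Leave out any claim that Ephrin is confined to cell bodies, since this preparation cannot establish that.

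No entry depends on seeing a thread, so proceed with formaldehyde as planned.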